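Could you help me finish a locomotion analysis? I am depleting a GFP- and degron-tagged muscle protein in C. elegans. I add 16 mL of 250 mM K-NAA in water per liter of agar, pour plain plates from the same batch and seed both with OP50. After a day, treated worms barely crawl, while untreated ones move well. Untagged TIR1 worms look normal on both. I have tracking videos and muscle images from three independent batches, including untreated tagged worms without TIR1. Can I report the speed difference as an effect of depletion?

Speed differences on auxin plates arise from loss of the tagged protein, together with anything else the plates do to the animals. Food becomes a concern when bacteria grow on about 4 mM IAA or NAA added from ethanol, since either can give a poorer lawn than the potassium salt in water. Your recipe also gives 4 mM, but it already uses aqueous K-NAA. You added neither free acid nor ethanol, so plain plates are the right control and you can proceed with the standard comparison.

1. Extract speeds with the same tracking settings and recording duration for every group. Keep living worms that do not move, since excluding them would shrink the effect.
2. Average the worms on each plate, then average plates within each condition and batch. Animals sharing a plate are not independent replicates.
3. Within each batch, subtract the plain-plate speed from the K-NAA speed for the tagged strain. Do the same for the untagged strain, and subtract that change from the tagged change. Show all three batch estimates with their mean and confidence interval.
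4. Confirm protein loss in your images. Outline muscle cells, subtract background and divide by the mean of untreated tagged animals carrying TIR1. Keep the gut out of your outlines because its autofluorescence would make depletion look less complete.
5. Compare fluorescence in untreated tagged animals with and without TIR1. This tells readers whether the receptor had already lowered the starting level.
6. State the salt, solvent, dose and exposure time in your methods.

A faint or missing phenotype would have been a strong reason to try IAA alongside K-NAA, because the two can give different outcomes. Yours is pronounced and requires both the tag and the treatment. Provided the images confirm protein loss, report that depletion on 4 mM K-NAA impairs crawling.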